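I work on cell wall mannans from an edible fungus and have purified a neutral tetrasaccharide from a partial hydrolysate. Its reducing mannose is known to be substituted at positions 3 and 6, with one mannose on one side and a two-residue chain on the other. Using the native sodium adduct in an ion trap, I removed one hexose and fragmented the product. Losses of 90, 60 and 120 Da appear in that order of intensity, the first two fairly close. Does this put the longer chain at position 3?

That ranking is not enough. If your first step removed a lone mannose from position 3, the remaining 1→6 linkage should lose 60, 90 and 120 Da at around 4:6:1. The familiar 5:3.5:1 signature does not apply just after a 3-arm has been cut from a 3,6-branch. A modest lead for 90 Da is therefore compatible with a pure compound whose longer chain occupies position 6.

Set your 60 Da peak to 4. Values of 6±1 and 1±0.5 for the other two support position 6. Accept position 3 only if the 90 Da peak beats each of them by a factor of five or more. Anything in between suggests a mixture. Losing a hexose from the longer chain gives an isobaric ion, but it remains branched and contributes little to these losses.

With N-glycans, you would cross-check by reversing the arm and core cleavages and looking for a return to 5:3.5:1. Your sugar has no core to remove. Since the ratios have only slim support from N-glycan work, test a known 3,6-branched mannose oligosaccharide by your route.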